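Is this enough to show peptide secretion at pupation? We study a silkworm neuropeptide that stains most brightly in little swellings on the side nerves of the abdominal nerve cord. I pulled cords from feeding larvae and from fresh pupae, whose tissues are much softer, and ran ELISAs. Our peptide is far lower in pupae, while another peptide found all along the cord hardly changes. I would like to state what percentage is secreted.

You cannot give a percentage yet. If those swellings hold most of your peptide and tear off more often in soft pupae, you would get this pattern with no secretion at all. The second peptide would stay steady because you still collected the main cord. When a store is this localized, incomplete recovery can imitate nearly total emptying.

Work through the following, giving most care to the second and third steps.

1. Double-label whole mounts for both peptides, with the side nerves attached. The reference controls for dissection only if it occupies the same places as your target, and yours apparently does not.

2. Collect new cords and score the swellings as intact or missing before extraction. Reject specimens on anatomy alone, never because the ELISA reads low. Report the number rejected at each stage, and state that amounts are per cord.

3. Within the larval stage, compare complete cords with cords whose swellings you have cut off. If trimming makes larvae resemble your pupae, the original samples cannot demonstrate depletion.

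4. Assay verified complete cords from immediately before and after pupal ecdysis, and calculate depletion as 1 − (after / before). Stain a separate set to see whether the terminals are still attached but have emptied.

5. Look for secretion directly in hemolymph taken at closely spaced stages. Check by HPLC that the immunoreactive material co-elutes with synthetic peptide, because nonspecific material inflates titers.

6. Multiply the peak concentration by hemolymph volume to obtain the circulating amount, remembering that 1 nM is 1 pmol/ml. This tells you whether the stores could supply the peak. It ignores clearance, so it does not give the fraction secreted.

If you cannot confirm that pupal cords come out complete, publish the recovered amounts without a depletion or secretion percentage, and say that greater tissue loss in pupae could explain the difference.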